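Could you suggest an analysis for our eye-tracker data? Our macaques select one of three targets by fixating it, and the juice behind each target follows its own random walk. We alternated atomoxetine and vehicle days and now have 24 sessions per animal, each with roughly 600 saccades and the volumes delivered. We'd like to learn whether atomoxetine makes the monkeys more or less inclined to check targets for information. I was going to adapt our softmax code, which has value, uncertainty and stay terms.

The most important change is to give your stay term a longer memory. A monkey may keep returning to targets from several saccades back, whatever they paid. Because it also knows those targets best, your code would mistake this for reluctance to explore. Should atomoxetine reduce repetition and information seeking together, you might see no effect.

Here is my plan.

First, track expected juice μ with a Kalman filter.

Second, begin each day with three choice traces at zero. Following each saccade, apply H ← H + α(c − H), with c = 1 for the selected target and 0 for the others.

Third, let U count the distinct other targets selected since this one, from 0 to 2. Untried targets get 2.

Fourth, model the next saccade as P ∝ exp[β(μ + φU + ρH)]. Nest sessions within animals and allow drug shifts in β, φ, ρ and probit α. You need the last two because repetition can become weaker or shorter-lived. The φ shift answers your question.

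Finally, cross-validate trace against stay term and count against Kalman uncertainty, in all four pairings per condition. Evidence for masking is still thin, so report the drug effect under each, noting that φ's units depend on the bonus. Confirm that simulated changes in repetition alone don't come back as exploration effects.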